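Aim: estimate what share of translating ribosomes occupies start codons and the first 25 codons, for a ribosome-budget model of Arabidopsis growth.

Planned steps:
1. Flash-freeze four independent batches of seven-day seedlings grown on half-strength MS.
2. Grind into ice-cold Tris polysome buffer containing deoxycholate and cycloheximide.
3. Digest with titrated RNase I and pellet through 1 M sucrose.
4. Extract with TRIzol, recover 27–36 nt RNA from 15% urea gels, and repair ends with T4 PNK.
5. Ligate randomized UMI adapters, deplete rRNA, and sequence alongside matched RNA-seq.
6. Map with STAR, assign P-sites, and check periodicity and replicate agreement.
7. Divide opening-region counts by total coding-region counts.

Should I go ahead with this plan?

The final division gives a share of ribosomes only if those near the start are preserved and recovered as efficiently as those farther along. Several steps support this. Flash-freezing avoids the start-proximal buildup caused by soaking living seedlings in cycloheximide. Some initiation could continue in the extract, but cold and dilution should limit it. Randomized adapters reduce ligation bias, UMIs control amplification bias, and titrated nuclease limits overdigestion.

The 27–36 nt gel slice is harder to justify. Footprint length depends on the ribosome's state. Ribosomes with an occupied A site typically protect roughly 28–30 nt, whereas RNase I can trim those with an empty A site to roughly 20–22 nt. Cycloheximide in the buffer may favor the longer form, but it does not guarantee complete conversion. The slice therefore risks discarding a real population of translating ribosomes, though findings on its size and distribution vary between plant labs, with most seeing only a minor share.

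That loss would be harmless if it were the same proportion everywhere. However, ribosomes at start codons are completing initiation or awaiting their first elongator tRNA, and early elongation may have different rate-limiting steps from later elongation. As a rough illustration, if the opening region held 10% of ribosomes but only half were recovered, against 80% elsewhere, the measured share would be about 6.5%. The bias could also run the other way. Good periodicity and replicate agreement would describe only the retained fragments, and matched RNA-seq cannot correct for missing ribosome states.

Go ahead with one change: widen the gel selection to about 18–36 nt and carry the short footprints through the analysis, assigning P-sites separately for each length and summing the genuine footprint classes before dividing. The extra rRNA reads are a reasonable cost. I am fairly sure the narrow window risks biasing the budget, but much less sure by how much, and fragments discarded at the gel cannot be recovered computationally.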